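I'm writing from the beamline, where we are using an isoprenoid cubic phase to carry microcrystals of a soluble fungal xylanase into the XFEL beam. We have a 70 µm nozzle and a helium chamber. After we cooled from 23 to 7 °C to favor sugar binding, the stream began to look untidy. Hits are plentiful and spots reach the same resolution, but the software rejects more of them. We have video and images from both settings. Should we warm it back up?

Stay cold while you calculate indexed frames divided by all collected frames at each setting. That number should drive the decision.

An untidy stream can be productive. Cooling can make the carrier stiffer, so it leaves the same nozzle thicker and clumps under the pulses instead of detaching. Each pulse then traverses more sample, which can give about twice as many hits. Some contain several crystals and get rejected, yet the usable total can still grow.

To test this, confirm that your carrier is cubic at 7 °C in your buffer. Sharp wide-angle rings would point to crystalline lipid or ice, in which case this advice does not hold. Then average a few dozen stream widths from each beam-on video.

Use your cold hit fraction H to calculate −(1 − H)ln(1 − H)/H, the expected share of single-crystal hits. If indexing is near that value and the rejects show overlapping lattices, enable multi-lattice indexing and continue. If it is much lower, investigate spurious hits or damage. Experience with this effect is limited, so verify quality by merging equal pattern counts.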